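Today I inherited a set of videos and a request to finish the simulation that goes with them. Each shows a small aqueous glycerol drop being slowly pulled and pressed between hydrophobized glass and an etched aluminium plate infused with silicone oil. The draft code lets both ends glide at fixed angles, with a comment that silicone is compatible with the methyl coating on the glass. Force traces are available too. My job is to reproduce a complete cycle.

Chemical similarity doesn't guarantee a lubricating film. The aluminium's texture retains one, but oil reaching smooth glass may only partly wet it, leaving a ridge that grips the drop's edge. So I need to revisit the gliding condition before fitting anything. I'll measure both radii and both angles from the videos. If the glass is pinned, its radius will barely change while its angle sweeps roughly double the dry range without levelling off, and the aluminium end will do the sliding. I'll then give the code the measured glass angle at each height.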